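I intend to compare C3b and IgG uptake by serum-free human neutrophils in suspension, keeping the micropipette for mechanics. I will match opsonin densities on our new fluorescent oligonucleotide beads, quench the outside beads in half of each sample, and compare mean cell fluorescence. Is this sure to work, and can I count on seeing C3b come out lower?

Those are separate questions. The assay does measure the share of bound beads inside, which similar pipette mechanics cannot tell me. I need to see quenched free beads go dark, then calculate (quenched mean − background)/(unquenched mean − background) for each coating within each donor.

The ranking is not guaranteed. Neutrophils are known to leave more bound C3b beads outside in suspension, but that gap may depend on coating dose or bead preparation. Equal ratios with sound controls would therefore be a real answer. I will go ahead, confirm bead location by confocal microscopy, and report whichever ranking I get.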